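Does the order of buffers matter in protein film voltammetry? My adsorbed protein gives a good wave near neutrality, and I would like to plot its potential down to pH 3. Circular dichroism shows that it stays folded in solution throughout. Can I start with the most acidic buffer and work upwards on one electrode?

Running one film through every buffer assumes that acid effects reverse, which solution spectra cannot establish. Some proteins are permanently inactivated on electrodes at a pH they otherwise tolerate, apparently by changing shape while still attached. How commonly this happens is unknown, so test your protein on your surface.

Collect the mild-pH data first. Work downwards gradually, using a fresh film for each pH and returning it to the starting buffer. Divide final by initial baseline-subtracted peak area, and compare with identical swaps at constant pH. Stop where recovery falls short, discard that film, and never read a midpoint from a collapsed wave.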